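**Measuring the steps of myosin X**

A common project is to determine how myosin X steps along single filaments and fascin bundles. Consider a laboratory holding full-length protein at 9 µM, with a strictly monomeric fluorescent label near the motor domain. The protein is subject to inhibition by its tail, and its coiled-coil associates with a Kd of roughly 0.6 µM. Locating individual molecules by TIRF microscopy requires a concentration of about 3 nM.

The order of operations is the main consideration. Hold the protein at stock concentration until the chamber is mounted and ready. Dilute into motility buffer, load without delay, and repeat from stock for the next chamber. Confirm movement in 1 mM ATP, then use about 2 µM ATP to resolve steps. Treated this way, native myosin X gives sufficient runs without cargo, activating lipid or engineered dimerization.

An equilibrium calculation misleadingly suggests otherwise, giving only 1% dimer at 3 nM. After a large dilution, however, the fraction follows

f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t),

and here it starts above 80%. Affinity alone does not specify k_off, so a lifetime inferred from an assumed on-rate cannot exclude the experiment. Tail inhibition cannot exclude it either, as only a minority of molecules need to walk.

Persistence of stock dimers is probable but has not been measured directly. Establish the working period by scoring runs per actin length per minute in unbleached fields against time since dilution. A lower score from protein diluted well beforehand supports this interpretation.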